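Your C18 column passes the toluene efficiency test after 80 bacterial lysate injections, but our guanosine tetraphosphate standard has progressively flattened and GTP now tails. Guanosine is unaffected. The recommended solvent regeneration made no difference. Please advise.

The most likely cause is metal contamination of the inlet frit and packing. Metals bind ppGpp most strongly, GTP less and guanosine hardly at all. Toluene cannot detect this, and solvent regeneration does not remove it.

Please remove any guard and inject the standard first, since a replacement guard may be all you need. If the problem remains, confirm the column tolerates pH 8, disconnect the detector and flush with 20 mL of 5% acetonitrile, then 20–30 mL of 50 mM EDTA, pH 8.0, at half your normal flow (volumes for 150 × 4.6 mm). Rinse promptly with 30 mL of 5% acetonitrile, as EDTA precipitates in strong organic solvent, then re-equilibrate until retention is stable. Several injections of concentrated GTP will help condition remaining sites. Recovery of the ppGpp peak supports the diagnosis. Recheck recent samples, which may have read low.

If there is no improvement, try a fresh standard and a new column. Good peaks on the new column indicate persistent metal or lysate fouling, and the old one should be retired from this assay. Poor peaks on both point to the instrument's steel surfaces or the eluent, so remake the eluent and passivate the system according to its manual.

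To prevent recurrence, repeat the wash every 20–25 injections initially, adjusting according to a ppGpp standard run every ten. Deproteinise lysates, clean them up by weak anion exchange SPE and use a guard. For UV detection, 0.1 mM EDTA in the aqueous eluent also helps. Choose metal-free hardware when replacing the column. If lysates spiked at your expected ppGpp level still quantify poorly, measure it separately by strong anion exchange.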